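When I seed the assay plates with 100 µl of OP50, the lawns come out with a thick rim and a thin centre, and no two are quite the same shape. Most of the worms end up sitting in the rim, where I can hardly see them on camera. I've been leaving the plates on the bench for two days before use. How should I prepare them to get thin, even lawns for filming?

Spread the bacteria and grow them for less time. A drop deposits cells at its edge as it dries, and two days of growth thickens that rim.

Use level plates, dried until there is no surface moisture. Dilute a fresh overnight culture to an OD600 of about 0.5, spread 100 µl across the agar, and grow for about 16 hours at 20 °C. If worms must stay in view, spread 20 to 50 µl over a circle, using a template underneath, and use it within a few hours of drying.

If lawns are still too thick, use low-peptone NGM, or peptone-free plates with concentrated bacteria. Keep lawn age identical across strains, because food density changes behaviour, and check that food remains at the end of filming.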